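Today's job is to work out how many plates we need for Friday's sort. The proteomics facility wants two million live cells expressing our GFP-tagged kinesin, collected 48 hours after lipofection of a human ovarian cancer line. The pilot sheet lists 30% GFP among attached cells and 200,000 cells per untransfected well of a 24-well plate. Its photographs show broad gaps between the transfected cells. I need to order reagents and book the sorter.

Multiplying 200,000 by 30% would promise 60,000 usable cells per well, but that assumes transfected cells survive as well as untreated ones. Those gaps suggest otherwise. Lipofection can kill half or more of a sensitive line through apoptosis, even in antibiotic-free medium with serum. Before buying extra plates, I should try blocking caspases, which can increase both the survivors and the share that express.

My new pilot will use Q-VD-OPh, a pan-caspase inhibitor, from a 50 mM DMSO stock. I will put 1 µL into each 500 µL of complete medium for 100 µM, wait 20 minutes, and add the complexes without changing the medium. The inhibitor stays for the full 48 hours, and any replacement medium must contain it too.

I cannot budget on an assumed rescue, because the approach has little testing across cell lines. I will therefore compare 10, 30 and 100 µM against DMSO alone, in triplicate and all at 0.2% DMSO, alongside untransfected cells. The lowest dose giving the full benefit goes forward.

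For each well, I will combine the floaters with the attached cells and measure cell number, dye exclusion and fluorescence. A smaller sub-G1 DNA population would confirm that apoptosis was suppressed. Then I can calculate the order.

Usable cells per well = total cells × viable fraction × GFP-positive fraction among viable cells.

Wells needed = 2,000,000 ÷ (usable cells per well × expected sorter recovery).

I will get the recovery fraction from the operator, divide the wells by 24, and round up to whole plates.

I also need to confirm that the project concerns no caspase-dependent process, since that would rule out the inhibitor. Rescued cells may still be stressed, so I will flag the treatment for whoever interprets signaling proteins in the results.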